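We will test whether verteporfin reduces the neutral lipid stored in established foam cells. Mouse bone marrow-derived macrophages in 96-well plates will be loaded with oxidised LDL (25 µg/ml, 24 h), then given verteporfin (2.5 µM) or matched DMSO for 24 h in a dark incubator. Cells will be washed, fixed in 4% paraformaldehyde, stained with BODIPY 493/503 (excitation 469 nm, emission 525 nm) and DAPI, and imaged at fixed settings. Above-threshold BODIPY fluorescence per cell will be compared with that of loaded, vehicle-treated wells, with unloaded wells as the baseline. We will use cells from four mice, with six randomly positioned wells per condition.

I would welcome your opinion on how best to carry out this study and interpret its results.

Verteporfin is a lipophilic photosensitiser, so the first consideration is whether it could dim BODIPY without removing lipid. A 100 µl well contains 250 pmol. If roughly 20,000 cells of 2 pl each retain 1–10%, the cellular concentration is about 60–600 µM. Across a few micrometres of cell, that absorbs under about 1% of the relevant light, and verteporfin's emission near 690 nm misses the green channel. Energy transfer requires acceptors within a few nanometres, meaning millimolar local concentrations. Membranes might reach this, but the amphiphilic drug should favour them over the droplet cores where BODIPY concentrates. Substantial quenching is possible but unlikely.

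Light could also cause damage. Dark incubation and fixation before imaging remove most of the opportunity for phototoxicity, provided that dosing and washing are done in dim light. Brief exposures should cause little sensitised bleaching, although the DAPI excitation overlaps verteporfin's strong violet absorption, so BODIPY should be captured first. Nuclear counts will reveal any appreciable cell loss.

The remaining issue is what the signal represents. BODIPY reports triglyceride as well as cholesterol ester, which suits a question about neutral lipid. Thresholding can exaggerate a decline as small droplets drop below the cutoff, but it is unlikely to create one unaided. Droplet esters turn over within hours to a day or so, making 24 h a reasonable window.

The study can proceed essentially as planned, and a consistent fall at similar cell counts is best read as less stored neutral lipid. Remove oxidised LDL before dosing, keep serum constant as the cholesterol acceptor, and include wells fixed at the end of loading to distinguish depletion from prevented accumulation. Calculate the baseline-subtracted treated-to-vehicle ratio for each mouse. Adding verteporfin to some fixed, loaded wells provides a cheap quenching check, while a claim specifically about cholesterol ester needs a biochemical measurement.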